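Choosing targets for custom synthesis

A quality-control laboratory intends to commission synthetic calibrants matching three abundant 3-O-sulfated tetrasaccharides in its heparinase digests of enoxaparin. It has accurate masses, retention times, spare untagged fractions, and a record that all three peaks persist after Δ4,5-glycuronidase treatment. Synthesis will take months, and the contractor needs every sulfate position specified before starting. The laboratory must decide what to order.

Test each fraction with Δ4,5 2-O-sulfatase before specifying its terminal 2-position. Such tetrasaccharides commonly withstand glycuronidase even with a hydroxyl there, so relying on persistence could buy the wrong isomer.

Specify a sulfate when treatment removes 79.96 Da and changes retention, and the untreated, untagged compound absorbs maximally about 2 nm below unsulfated-end references near 232 nm. Specify a hydroxyl when both signs are absent and a sulfated control responds. Other positions need separate evidence, so confirm costly targets, especially those with conflicting results, by NMR.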